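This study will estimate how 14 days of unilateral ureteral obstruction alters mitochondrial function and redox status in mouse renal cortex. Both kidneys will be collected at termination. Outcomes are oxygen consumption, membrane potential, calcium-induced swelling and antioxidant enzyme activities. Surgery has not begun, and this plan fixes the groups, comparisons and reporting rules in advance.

The primary contrast will be obstructed kidneys against kidneys from time-matched, sham-operated mice. Contralateral mitochondria can be substantially impaired at this stage, so agreement between sides could reflect injury to both.

All three groups will be processed together at equal protein concentration. A mixed model with a random intercept for mouse will give confidence intervals for obstructed minus sham, contralateral minus sham, and obstructed minus contralateral. The last cancels shared changes and will describe asymmetry only.

For each outcome, contralateral tissue will be considered normal only if its interval against sham lies within a prespecified margin of negligible difference. Respiration will be assessed separately on pyruvate plus malate and succinate plus rotenone.

Swelling will be reported as absolute absorbance at 520 nm and as (initial − final)/initial, alongside EGTA controls, cyclosporin A controls and mitochondrial recovery. We will not infer swelling in vivo.

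If sham samples are lost, any null comparison between sides will be reported as unable to separate no effect from a bilateral effect, pending a new cohort with concurrent shams.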